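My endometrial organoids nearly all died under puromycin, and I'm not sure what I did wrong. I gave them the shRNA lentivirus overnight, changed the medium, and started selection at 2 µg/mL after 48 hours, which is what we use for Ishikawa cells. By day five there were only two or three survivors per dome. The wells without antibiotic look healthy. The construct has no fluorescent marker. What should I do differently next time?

Most likely few cells were transduced, and puromycin killed the rest as it should. That is especially likely if the virus went onto intact domes, since it crosses matrix poorly. The Ishikawa dose may also be too harsh. Less likely, the hairpin hits an essential gene, which unselected wells could hide.

1. Run a kill curve on untransduced organoids at 0, 0.25, 0.5, 1, 2 and 4 µg/mL, and choose the lowest dose that kills everything in five to seven days.
2. Digest organoids to small clusters with TrypLE, and add concentrated virus at an MOI of about 5 to 10 with 4 to 8 µg/mL polybrene and 10 µM Y-27632. Spin at 600 g for an hour at 32°C, incubate for four hours, and embed densely.
3. Allow three to five days of recovery before selecting, keeping Y-27632 in through early selection.
4. Include a nontargeting hairpin and a GFP vector with puromycin resistance. Little GFP means poor delivery, green organoids dying means excessive selection, and death with only your hairpin suggests a weak prep or toxic knockdown. Test that prep on Ishikawa cells, and switch to an inducible hairpin if its titer is good.

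Keep the survivors as a backup, but so few clones may not represent the line.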